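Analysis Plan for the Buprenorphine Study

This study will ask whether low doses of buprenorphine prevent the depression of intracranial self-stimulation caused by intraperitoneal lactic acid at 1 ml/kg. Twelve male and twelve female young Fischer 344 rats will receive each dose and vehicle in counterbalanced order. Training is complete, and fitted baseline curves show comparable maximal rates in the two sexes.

Our outcome will be preinjection minus postinjection maximal rate. Comparable baselines do not ensure comparable acid sensitivity, so ascending pilots will identify concentrations producing similar, partial losses, provisionally 1.8% for females and 5.4% for males. These pilots also check a ratio that other laboratories do not consistently find. Females will never receive 5.4%, since limited evidence suggests one exposure can virtually eliminate responding without recovery in two weeks. Retesting will require return to each rat's original baseline. We will estimate efficacy separately by sex and state the concentration beside each estimate.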